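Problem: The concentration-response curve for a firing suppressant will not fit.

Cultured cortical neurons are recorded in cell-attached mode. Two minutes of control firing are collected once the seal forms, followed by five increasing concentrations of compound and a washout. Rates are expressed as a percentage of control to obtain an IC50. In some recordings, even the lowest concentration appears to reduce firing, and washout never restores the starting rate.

**Possible cause:** The control period may be inflated, which would distort every normalized point. Approaching and sealing mechanically launches a calcium wave that makes responding neighbors more excitable for several minutes. As that fades, the decline can resemble inhibition. Bath solution in the pipette offers no protection, and constant input resistance in a whole-cell neighbor does not exclude it.

**Remedy:**

1. Use the least pressure that keeps the tip clean, and release it to seal.
2. Begin the control period 10 minutes after sealing, or 5 at the very earliest. Count again from any later approach, successful or not.
3. Give compound and vehicle runs identical timing.
4. Refit using 100 × treated rate / settled control rate. Repeat recordings whose only control falls within the first 5 minutes.

**Confirmation:** Run vehicle alone, count spikes minute by minute, and check that the rate levels off before your control window. This matters because the evidence concerns neighbors in dense, room-temperature cultures, and extending it to the sealed neuron's own firing is precautionary.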